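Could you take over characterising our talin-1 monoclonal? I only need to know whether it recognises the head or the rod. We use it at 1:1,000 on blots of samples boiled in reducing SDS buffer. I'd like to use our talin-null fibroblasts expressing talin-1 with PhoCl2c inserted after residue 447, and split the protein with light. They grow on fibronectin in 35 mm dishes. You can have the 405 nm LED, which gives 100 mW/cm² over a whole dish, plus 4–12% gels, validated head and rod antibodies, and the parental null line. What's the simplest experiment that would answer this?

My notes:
I need two fragments that I can tell apart on a blot. PhoCl breaks near its own C-terminus, so most of it stays with the head, giving roughly 75 kDa. The rod should run near 220 kDa and the intact fusion near 300 kDa. A 4–12% gel can separate those. Slow dissociation of the pieces won't matter after boiling in SDS, and the monoclonal already works on denatured protein. Partial cleavage is enough.

An illuminated dish also gets some warming and violet-light stress, and severing talin may loosen the cells from fibronectin. That could bring calpain cleavage or cell loss that a dark dish escapes. But calpain cuts in the same linker, just upstream of the insert, so it still yields head and rod pieces, which the validated antibodies will identify. Lysing promptly in the dish leaves little time for detachment, and I'm reading band position, so modest losses can't reverse the answer.

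Could the insertion have destroyed the epitope? Only if the antibody binds around residue 447, which is a small target, and I'd see that as failure to detect the intact fusion. An epitope just upstream would travel with the head, which is adequate for this question.

These fibroblasts may also retain talin-2. Any cross-reacting band would sit near full length and could make cleavage look poor, but it would appear in the parental null too. It wouldn't produce a new, light-dependent fragment confined to the fusion line.

I'll keep one fusion dish dark, illuminate another for about five minutes, and lyse both straight into reducing SDS buffer, along with a null dish. After boiling, I'll run three sets of those lanes and probe with the monoclonal at 1:1,000, the head antibody and the rod antibody. If its new band matches the roughly 75 kDa fragment, it recognises the head, and if it matches the 220 kDa fragment, the rod. I'm confident this one experiment will settle it.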